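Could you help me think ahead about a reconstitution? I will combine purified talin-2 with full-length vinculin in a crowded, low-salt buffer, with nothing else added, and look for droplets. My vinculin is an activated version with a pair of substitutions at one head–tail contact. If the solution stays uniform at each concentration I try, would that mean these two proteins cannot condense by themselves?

First, switch to full-length vinculin with both head–tail contacts disrupted, using N773A/E775A plus K944Q/R945Q/K1061Q. That protein forms droplets with human talin-2 in crowded, low-salt solution, whereas vinculin disrupted at only one contact does not. A uniform solution with your present mutant would therefore not show that the pair cannot condense.

Run the two side by side at matched salt and two or three concentrations. For negative controls, use wild type and the five-mutation protein with A50I added to block talin binding. Draw your conclusion from the five-mutation sample, provided those controls stay clear.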